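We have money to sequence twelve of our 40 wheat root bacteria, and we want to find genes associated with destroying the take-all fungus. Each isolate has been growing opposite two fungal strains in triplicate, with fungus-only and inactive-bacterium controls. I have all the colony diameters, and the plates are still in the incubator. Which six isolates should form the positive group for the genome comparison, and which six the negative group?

The natural first move is to sequence the six strongest and six weakest inhibitors. That could put killers in both groups and blur any genetic association. A fungus can spread and then be lysed, while a tightly restricted colony can remain alive.

Assign the groups after testing survival.

1. From every plate, controls included, move an equal plug of fungal mycelium to fresh agar. Cut at a consistent position, clear of the bacteria.
2. When control plugs have grown well, calculate vitality as 100 × treated regrowth/fungus-only regrowth, excluding the plug.
3. Check replicate agreement. Flag plugs that yield bacteria, since continuing suppression can imitate death.
4. For each fungal strain, list vitality beside inhibition, 100 × (diameter alone − paired diameter)/diameter alone. The inactive bacterium shows how much inhibition mere proximity causes.

Choose positives with vitality near zero and negatives with normal regrowth, ideally matched for inhibition and relatedness. Label isolates that kill only one strain separately, because killing can be strain-specific. If everything regrows, these isolates support a comparison of suppression only.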